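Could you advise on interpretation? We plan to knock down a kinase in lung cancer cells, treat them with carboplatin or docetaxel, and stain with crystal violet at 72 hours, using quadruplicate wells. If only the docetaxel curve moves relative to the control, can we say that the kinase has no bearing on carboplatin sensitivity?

Your negative would rest on one cutoff, at which a sluggish response is indistinguishable from none. Bacteriologists meet this when slow sulfide-producing Campylobacter leave a test strip white on day three and are misidentified, although it would blacken by day five.

Your unblackened strip would be control cells that have yet to die. After carboplatin they probably stay attached and stainable for days, masking any advantage of the knockdown.

In ovarian cells, overlap at 72 hours can hide strong carboplatin resistance. Evidence is limited, so treat this as a possibility in yours, which neither close quadruplicates nor the docetaxel shift would exclude. Add a parallel 120-hour exposure, with lower doses and untreated wells that keep growing, and compare IC50 ratios across three experiments. Until then, write only that no difference was detected at 72 hours and longer exposures were untested.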